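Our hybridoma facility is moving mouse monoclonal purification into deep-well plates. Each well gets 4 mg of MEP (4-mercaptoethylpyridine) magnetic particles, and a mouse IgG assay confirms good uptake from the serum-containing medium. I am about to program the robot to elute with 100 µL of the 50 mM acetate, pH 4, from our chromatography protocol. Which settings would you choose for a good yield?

Program 200 µL of 0.5 M acetate, pH 4, with ten minutes of shaking. That halves your particle concentration to 20 mg/mL, which helps release. Even there, column-strength buffer may recover less than a fifth of the bound IgG, against perhaps three quarters with the stronger acetate. Making the weak buffer more acidic is unlikely to close that gap. The price is more contaminating protein. Findings are mixed and monoclonals differ, so first run one row spanning 0.05–1 M, measure IgG and albumin, and pick the lowest strength with acceptable recovery.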